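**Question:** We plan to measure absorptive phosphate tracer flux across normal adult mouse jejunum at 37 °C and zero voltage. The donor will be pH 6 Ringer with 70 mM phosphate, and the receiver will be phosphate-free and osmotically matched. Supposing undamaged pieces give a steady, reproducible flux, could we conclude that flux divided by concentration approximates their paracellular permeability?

**Best answer:** You would be attributing a whole flux to one route, which misleads when another supplies a sizeable fraction. That happens in this tissue at 2 mM, where even saturated carriers can rival diffusion and absorption exceeds reverse flux. At that concentration you would need to compare directions.

Your donor, however, contains 70 mM. Diffusion grows with concentration, while saturated carriers stay at their ceiling, so their share dwindles. Mouse jejunum at 70 mM gives far larger fluxes that are similar in both directions, as expected for passive movement.

So yes, divide the steady flux per unit area by 70 mM and report it as an estimate of paracellular permeability under your chamber conditions.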